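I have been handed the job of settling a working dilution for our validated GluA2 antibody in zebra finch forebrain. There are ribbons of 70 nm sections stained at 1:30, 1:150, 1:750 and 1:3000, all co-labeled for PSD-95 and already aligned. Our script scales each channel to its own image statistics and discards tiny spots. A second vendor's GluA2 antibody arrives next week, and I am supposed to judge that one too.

I need synapse density first: GluA2 detections colocalized with PSD-95, divided by volume. I'll take the most dilute stain that preserves it.

Dividing those detections by all GluA2 puncta gives synaptic fraction, which could fool me. With processing like ours, synaptic and stray puncta fade together, so the fraction can hold over a hundredfold dilution while density drops roughly two- to eightfold. That steadiness does make fraction my main score for comparing vendors next week.

This pattern rests on limited mouse work, so I'll plot both numbers against dilution for finch.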